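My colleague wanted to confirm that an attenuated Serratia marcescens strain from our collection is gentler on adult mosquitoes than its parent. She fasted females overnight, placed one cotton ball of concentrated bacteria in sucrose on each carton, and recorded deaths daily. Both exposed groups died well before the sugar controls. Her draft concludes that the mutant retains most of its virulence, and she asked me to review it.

That conclusion is premature, because only the controls had anything clean to drink. With a dense suspension as the sole liquid, survival also measures water restriction. A mild strain can lose far more days to this than its parent, hiding a week or so of the difference between them. That estimate rests on little evidence and needs checking in her colony.

She should divide one cohort between the original arrangement and cartons with an additional sterile water feeder, doing so for both strains and the control. The water should stand apart from the sugar and be changed daily. Sugar renewal should follow a common schedule, with no clean sugar for exposed groups.

She should then calculate each treatment's median survival with water minus its median without, and test the strain-by-water interaction, allowing for carton and cohort. Gut counts from spare cartons, at 24 to 48 hours and again later, will guide interpretation. Longer life at similar loads suggests water stress, whereas lower loads could mean reduced exposure or clearance. Excess deaths despite water would support residual virulence.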